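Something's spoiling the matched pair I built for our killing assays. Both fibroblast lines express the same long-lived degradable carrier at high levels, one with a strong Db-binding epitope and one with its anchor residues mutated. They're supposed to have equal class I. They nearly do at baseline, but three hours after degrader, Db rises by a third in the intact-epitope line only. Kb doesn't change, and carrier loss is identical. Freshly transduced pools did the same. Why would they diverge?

Most likely your pair is working, and the degraded carrier is supplying enough epitope to raise Db. Class I export is often limited by the supply of good peptides. Rapidly destroying a large pool of stable protein releases a burst of strong binder, which lets more Db leave the ER and survive at the surface. The anchor mutant is degraded equally but can't load. That explains the allele specificity and the similar baselines, while the fresh pools argue against a clonal quirk.

I'd check it in this order:

- Run both lines at 0, 1, 3, 6 and 24 hours, including degrader plus a proteasome inhibitor, such as 1 µM epoxomicin added 30 minutes earlier, at the early points. The rise should disappear. Include inhibitor alone, since it also reduces normal peptide supply.
- Confirm with a second Db antibody clone, since some are sensitive to the bound peptide and could exaggerate the increase.
- If you need firmer evidence, the rise should require TAP, and targeted mass spectrometry of Db eluates should show the epitope increasing.

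For the killing assays, the extra Db is probably largely the very complex you want to induce, so I wouldn't rebuild the lines or normalise it away. Describe them as matched at baseline and report Db and Kb at the time of the assay. Run both with and without degrader, and include T cells alone with drug.

To check that they remain equally killable, pulse both with a titration of an unrelated Kb peptide, such as the ovalbumin epitope with OT-I cells, with and without degrader. Overlapping curves would argue against a general change in susceptibility.

If you really need equal total Db after treatment, use a control carrier bearing an irrelevant Db epitope of similar strength, and verify that it gives the same rise. Lower carrier expression should also shrink the difference, but at the cost of less antigen.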